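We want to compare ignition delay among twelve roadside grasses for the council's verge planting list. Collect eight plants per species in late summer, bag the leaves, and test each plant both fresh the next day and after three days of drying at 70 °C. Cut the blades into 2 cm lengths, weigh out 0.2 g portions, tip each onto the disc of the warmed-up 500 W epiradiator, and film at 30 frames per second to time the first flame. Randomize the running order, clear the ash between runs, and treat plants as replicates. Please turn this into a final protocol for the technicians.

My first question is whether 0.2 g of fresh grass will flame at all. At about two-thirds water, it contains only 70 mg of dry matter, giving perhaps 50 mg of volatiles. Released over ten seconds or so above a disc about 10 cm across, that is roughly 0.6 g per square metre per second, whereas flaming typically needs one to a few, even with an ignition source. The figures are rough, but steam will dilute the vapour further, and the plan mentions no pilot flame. That estimate rests on my guess of ten seconds, so I should ask what happens at the other extreme, where thin blades touching the disc release their gas all at once. Calculation this rough cannot decide between the two. It took experiment to find, on evidence that is still limited, that grass laid directly on such a disc tends to flame immediately, leaving no delay with which to separate species.

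I will have the technicians reduce the heating by supporting each portion on 2-mm mesh about 1 cm above the disc, starting at 370–400 °C measured at the empty mesh. A short trial will cover both worries. The finest dried leaves should take clearly longer to light than to place, and the wettest fresh leaves should flame instead of charring. Once the height is adjusted to satisfy both, it stays fixed. The 192 runs then follow in random order, using 0.2 g of 2 cm lengths, filmed from placement to first flame, with plants as replicates.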